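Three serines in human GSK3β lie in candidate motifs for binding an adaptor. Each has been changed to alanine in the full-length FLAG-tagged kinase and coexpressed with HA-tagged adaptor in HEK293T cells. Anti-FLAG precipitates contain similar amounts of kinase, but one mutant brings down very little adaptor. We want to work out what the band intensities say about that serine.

Let R be adaptor per precipitated kinase, and p the fraction phosphorylated at inhibitory S9. If that form binds poorly, R ≈ k(1 − p), where k reflects binding strength. A substitution can lower k or raise p, so R alone cannot identify a contact.

S9A fixes p at zero. Therefore, make every mutant on both backgrounds and measure phospho-S9 per kinase too. Calculate R(single)/R(wild type) and R(double)/R(S9A). If only the first ratio falls and phospho-S9 rises, the serine probably acts through regulation. If both fall equally, suspect a contact or misfolding.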